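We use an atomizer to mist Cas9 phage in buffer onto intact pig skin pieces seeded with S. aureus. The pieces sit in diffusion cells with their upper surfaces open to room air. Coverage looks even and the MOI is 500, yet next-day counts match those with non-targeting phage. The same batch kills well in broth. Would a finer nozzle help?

Try a hydrogel before changing nozzles. Mist on exposed skin can dry within about 15 minutes, whereas Cas9 killing takes hours and probably requires hydrated bacteria to express the injected genes. Mix 10 µL of stock into about 40 µL of sterile, antimicrobial-free, water-based gel, keeping the dose unchanged. Spread it over the seeded area and confirm that it stays moist for your broth killing time. Evidence from mice is limited and may not transfer to pig skin, so compare targeting with non-targeting phage in both gel and buffer.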